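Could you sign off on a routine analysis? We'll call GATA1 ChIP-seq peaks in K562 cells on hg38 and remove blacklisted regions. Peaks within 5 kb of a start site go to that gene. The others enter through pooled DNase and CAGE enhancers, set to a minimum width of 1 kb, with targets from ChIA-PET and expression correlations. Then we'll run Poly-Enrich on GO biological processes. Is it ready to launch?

Follow a peak that matches nothing in your reference files: it has no route to the output. Whenever a workflow accepts only cases that are already on record, it assumes that the record is nearly complete. If it isn't, good data leave without any error message, and the final test becomes less sensitive.

Human enhancer-gene catalogs are far from complete, even when pooled. You would shed real distal GATA1 sites, and processes regulated through them could be reported as unenriched. For all the work of adding links, you shouldn't expect to beat simple nearest-gene assignment.

Make two edits before launching. First, add a last assignment rule, under which any distal peak without a supported link goes to the gene with the nearest start site. The advantage of a link map depends on this rule. Expect a clear gain over nearest-gene assignment for distal peaks alone, and a modest one with promoter peaks included, as yours are.

Second, remove the 1 kb minimum and use the enhancers' original coordinates. Widening looks like a harmless allowance, but it degrades enrichment results much more often than it improves them.

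Then recalculate each gene's assigned sequence length for Poly-Enrich, and confirm that the map spans the whole genome and that every input peak has at least one gene.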